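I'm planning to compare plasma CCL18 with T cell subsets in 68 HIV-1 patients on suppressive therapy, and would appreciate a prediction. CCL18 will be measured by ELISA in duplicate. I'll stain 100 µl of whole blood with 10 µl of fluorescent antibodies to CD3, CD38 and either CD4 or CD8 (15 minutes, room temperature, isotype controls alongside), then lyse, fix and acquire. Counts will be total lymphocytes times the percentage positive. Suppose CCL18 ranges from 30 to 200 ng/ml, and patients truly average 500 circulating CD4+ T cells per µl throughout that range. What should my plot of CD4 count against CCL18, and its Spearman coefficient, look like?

For a slope to appear when the true mean is constant, some measurement error would have to track CCL18, so I'll look for one.

Could the antibody run short? At 500 cells per µl, the tube holds 50,000 CD4 T cells. With roughly 50,000 to 100,000 CD4 molecules each, that is up to 5 billion sites, and monocytes add somewhat more. Ten microlitres of a typical reagent supplies roughly 0.1 to 1 µg, or at least 400 billion antibodies, an excess of fiftyfold or more. At several nanomolar or above, 15 minutes gives bright staining, and counting only needs positives to separate from negatives.

Could CCL18 itself hide the cells? At about 8 kDa, 30 to 200 ng/ml is roughly 4 to 25 nM, comparable to the antibody concentration. But it isn't a known ligand for CD3, CD4 or these antibodies, so I see no basis for competition. Even modest dimming wouldn't matter, because CD4 staining would need to fall roughly tenfold before many cells left the gate.

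The ELISA is the likelier thing to saturate. Typical kits top out around 0.5 to 1 ng/ml, so neat plasma would overwhelm them and scramble the ranks. Routine dilution, roughly 500-fold depending on the kit, puts your samples at 60 to 400 pg/ml and deals with that.

I therefore expect a horizontal cloud centred near 500 cells per µl all the way from 30 to 200 ng/ml, provided the percentage you multiply by is CD3+CD4+ cells among all lymphocytes. The vertical scatter will mostly reflect differences between patients, perhaps a standard deviation of 150 to 250 cells per µl. Spearman's coefficient should be near zero. With 68 patients its standard error is about 0.12, so roughly 95% of such studies would give a value between −0.24 and +0.24.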